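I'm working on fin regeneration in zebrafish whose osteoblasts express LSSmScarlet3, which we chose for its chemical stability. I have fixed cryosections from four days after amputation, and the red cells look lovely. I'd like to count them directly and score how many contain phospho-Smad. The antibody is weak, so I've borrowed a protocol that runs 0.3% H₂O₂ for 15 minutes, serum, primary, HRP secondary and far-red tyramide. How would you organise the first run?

Drop the 0.3% H₂O₂ step before you stain any fins. That exposure can extinguish LSSmScarlet3 completely, and the protein's tolerance of acid and denaturants does not protect it. Even partial fading would restrict your count to the brightest osteoblasts.

Start with spare sections and photograph their red cells. Stain one with a far-red dye-conjugated secondary, and adopt that method if phospho-Smad is readable. Give another your tyramide protocol without the peroxide block. Give a third the same treatment minus the HRP secondary, to reveal endogenous peroxidase activity. Leave a fourth in buffer.

Keep development brief, because tyramide buffer holds roughly 0.0015–0.003% peroxide and the reporter's tolerance of that is uncertain. Rephotograph the same cells at unchanged settings, divide background-subtracted intensity after by that before, and check that faint osteoblasts are still countable.

If endogenous activity makes blocking unavoidable, capture the red channel first and register it to the stained image. You could also detect LSSmScarlet3 with a validated antibody from a different host than your phospho-Smad primary.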